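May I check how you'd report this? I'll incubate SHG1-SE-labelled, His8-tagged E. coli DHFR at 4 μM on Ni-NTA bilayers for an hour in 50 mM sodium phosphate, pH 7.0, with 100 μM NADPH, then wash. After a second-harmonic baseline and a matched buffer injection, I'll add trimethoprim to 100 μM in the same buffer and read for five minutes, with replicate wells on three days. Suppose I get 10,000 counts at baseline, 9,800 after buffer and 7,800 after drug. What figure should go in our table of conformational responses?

I'd enter about −20%, labelled as the buffer-corrected change in SHG intensity. Drug takes you 22% below baseline, and buffer accounts for 2%, leaving 20%. Using the post-buffer reading as the reference gives −20.4%, so just state your convention.

Could trimethoprim simply be dimming the light? It absorbs in the UV, well away from the usual 800 nm excitation and 400 nm signal, so no. The buffer is matched too, and 100 μM should saturate the enzyme, so I'd read this as a binding-induced change in average dye orientation. Calculate it per well, average within each day, and report the mean and SD across the three days.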